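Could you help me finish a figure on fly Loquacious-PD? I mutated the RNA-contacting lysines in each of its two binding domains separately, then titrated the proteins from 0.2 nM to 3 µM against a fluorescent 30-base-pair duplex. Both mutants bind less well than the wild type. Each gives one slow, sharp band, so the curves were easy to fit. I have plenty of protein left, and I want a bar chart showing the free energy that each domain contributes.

Spend that spare protein on sizing first. Disabling one domain can apparently promote multimerization, giving weaker binding but a heavier complex, so your sharp bands need not be 1:1.

Run each variant, including wild type, with duplex on a gel filtration column at protein concentrations below, around and above its apparent Kd. A peak moving toward higher mass suggests multimers.

Plot RT ln[Kd(mutant)/Kd(wild type)] only for complexes with matching stoichiometry. For the others, show apparent affinities beside sizes, because those bars would confuse changed assembly with lost RNA contacts.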